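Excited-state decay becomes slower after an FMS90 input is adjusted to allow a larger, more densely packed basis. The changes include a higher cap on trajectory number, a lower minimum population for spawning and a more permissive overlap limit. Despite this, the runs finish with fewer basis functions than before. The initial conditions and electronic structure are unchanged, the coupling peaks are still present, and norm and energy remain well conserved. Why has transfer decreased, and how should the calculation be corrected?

The overlap change is the likeliest cause, because it is probably rejecting spawns. A higher omax lets the back-propagated child overlap more with existing functions, but FMS90 also uses it as the minimum overlap a child must have with its parent at the spawning point. Raising it toward 0.9 can therefore reject children whose momentum adjustment reduces that overlap. Population stays upstairs for lack of receiving functions, while norm and energy remain conserved. If you instead lowered the number to make it permissive, that tightened the redundancy test, which can also block useful spawns near 0.1.

To confirm, take one initial condition that changed markedly, restore only the old overlap value, and compare the spawn and failed spawn logs at the first differing event. Then set omax between 0.4 and 0.6, keeping the higher cap and a population minimum of 0.01 or below. If you need a denser basis and can edit the source, separate the tests so that the parent minimum stays modest while the redundancy limit rises.

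If that doesn't recover the decay, check the echoed input for reset defaults, particularly the coupling threshold, then revert the other changes singly. A higher cap and lower population minimum should not themselves shrink the basis.

Rerun the affected jobs from before the first missed spawn. Then converge the coupling threshold, population minimum and cap one at a time, checking that the basis actually grows and the populations stop changing. Raising omax does not converge the basis, so just check that populations are stable across 0.4 to 0.6, which is an empirical range.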